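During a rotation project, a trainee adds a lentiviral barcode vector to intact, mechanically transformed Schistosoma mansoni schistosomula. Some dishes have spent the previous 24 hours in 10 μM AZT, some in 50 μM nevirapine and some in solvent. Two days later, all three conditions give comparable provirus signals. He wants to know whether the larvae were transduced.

**1. Why would reporting failure be premature?**

Roughly equal signals are expected in intact schistosomula, even with integration. Nevirapine needs no activation, yet it too can leave the signal undiminished.

**2. What should decide the matter?**

He should run matched doses of DNase-treated vector, one active and one inactivated for two hours at 65°C, and sequence vector–genome junctions. Signal lost on heating, together with authentic junctions, supports transduction.

**3. How firm is the expectation about drugs?**

It rests on one laboratory's work, and modest inhibition remains possible. Replicating his own comparison helps check it.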